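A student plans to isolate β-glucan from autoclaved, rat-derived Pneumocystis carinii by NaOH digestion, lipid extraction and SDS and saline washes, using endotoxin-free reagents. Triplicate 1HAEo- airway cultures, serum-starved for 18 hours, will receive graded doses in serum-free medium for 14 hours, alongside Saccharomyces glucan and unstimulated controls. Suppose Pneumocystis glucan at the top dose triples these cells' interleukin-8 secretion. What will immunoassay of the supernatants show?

Interleukin-8 is secreted and accumulates in the medium, so 14 hours is ample for a change in secretion to register. Contaminating endotoxin could in principle mimic a glucan response, but hot or concentrated alkali degrades it, lipid extraction and detergent washes remove it, and the reagents are endotoxin-free. Airway epithelial cells also respond poorly to endotoxin without serum, so it is an unlikely contributor. Serum starvation keeps the baseline low, and all wells share that treatment.

The immunoassay will show about three times as much interleukin-8 with the top dose of Pneumocystis glucan as in unstimulated controls, with lower doses probably giving smaller increases.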